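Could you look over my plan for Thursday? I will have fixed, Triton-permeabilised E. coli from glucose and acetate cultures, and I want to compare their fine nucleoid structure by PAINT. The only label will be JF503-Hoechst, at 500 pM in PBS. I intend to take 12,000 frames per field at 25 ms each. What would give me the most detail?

Replace the PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. Although PAINT works in PBS, your probe is brighter in this mixture, and you can expect about a third less localisation uncertainty. Binding events last about as long, so keep your 25 ms exposure. Follow the whole recipe, since the benefit could come from pH, salt, Tris or MEA. You have no photoactivatable protein for the thiol to impair, so image both cultures in Tris/MEA.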